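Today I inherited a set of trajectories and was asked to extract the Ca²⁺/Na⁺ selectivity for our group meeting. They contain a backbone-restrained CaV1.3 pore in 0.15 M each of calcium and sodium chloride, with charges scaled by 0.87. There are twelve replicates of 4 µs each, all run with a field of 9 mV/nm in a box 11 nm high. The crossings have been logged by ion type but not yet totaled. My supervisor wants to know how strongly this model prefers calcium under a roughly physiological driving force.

Can I just divide one total by the other? That goes wrong when someone has turned up the field to harvest more events. Around 200 mV, a simulated pore of this kind can lose nearly all its calcium preference, and the ratio then says little about gentler conditions.

Here the effective voltage is 0.87 × 9 mV/nm × 11 nm, or about 86 mV. That is already in the range I want, roughly 100 mV or less, and every replicate shares it. There is nothing to correct and no reason to request another series.

So I will count as usual. I will keep complete passages through the pore, check that no single replicate dominates, pool the totals and divide calcium by sodium. The concentrations are equal, so the ratio needs no adjustment for them. Sodium events will probably be scarce, so I will attach an exact 95% counting interval, or give a lower bound if there are none. The slide will show the ratio, both raw counts and the voltage.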